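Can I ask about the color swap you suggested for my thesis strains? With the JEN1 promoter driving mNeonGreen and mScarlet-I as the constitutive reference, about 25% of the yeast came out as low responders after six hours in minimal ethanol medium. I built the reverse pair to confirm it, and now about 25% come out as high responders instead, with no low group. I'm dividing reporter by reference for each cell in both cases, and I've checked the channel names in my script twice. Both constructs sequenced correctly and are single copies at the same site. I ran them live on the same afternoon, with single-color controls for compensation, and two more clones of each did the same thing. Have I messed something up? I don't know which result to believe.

I doubt you've messed up, because the two results agree. Low green/red in the first strain and high red/green in the second both mean that a quarter of the cells have too little green for their red. The effect follows the color, so neither result shows a distinct JEN1 response.

My best bet is cytosolic acidification. Glucose removal strongly acidifies a subset of cells, dimming mNeonGreen while mScarlet-I stays bright, despite their similar commonly quoted pKa values. Less likely is excess red in cells that have stopped growing, where the slower-maturing mScarlet-I catches up. Dying cells could also contribute.

Plot green against red in your existing files to see which channel moves, and check the odd group's scatter. If green drops, use your JEN1-mScarlet-I strain, gate unbudded singlets, and divide red by forward scatter height (FSC-H), a rough stand-in for general expression. Check that constitutive red in your first strain tracks FSC-H and gives one red/FSC-H peak, and that the red reporter still responds to lactate.

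To confirm the cause, repeat, reading one aliquot in medium and another after 20 to 30 minutes in pH 7.5 buffer with a protonophore such as 2 mM dinitrophenol. If the groups merge, it's pH, and you can also measure that way routinely. For maturation, hold a third aliquot in cycloheximide with aeration for one to two hours before equalizing pH. Include a far-red viability dye, since propidium iodide overlaps mScarlet-I.

For your thesis, a strain with both colors driven by the same constitutive promoter is the clinching control, as it should show the same 25%. If the split resists correction, measure JEN1 transcripts by single-molecule FISH.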